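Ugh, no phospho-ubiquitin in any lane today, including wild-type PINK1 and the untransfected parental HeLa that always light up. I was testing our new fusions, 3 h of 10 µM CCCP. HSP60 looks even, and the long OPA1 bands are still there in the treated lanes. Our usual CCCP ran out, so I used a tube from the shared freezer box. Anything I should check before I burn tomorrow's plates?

The borrowed CCCP is the likeliest culprit. Depolarization activates OMA1, which should clear the long OPA1 bands well within 3 h, so their persistence says the mitochondria never lost potential. That explains the blank parental lane too, and means your fusions haven't really been tested yet.

The tube may be degraded, mislabelled or more dilute than you assumed. Make a fresh 10 mM stock in DMSO, use it at 1:1,000 and freeze single-use aliquots. If there's no powder, use 10 µM FCCP, or 1 µM oligomycin plus 1 µM antimycin A. Also check whether the medium changed, since extra serum or BSA binds CCCP and can mean you need 20 µM.

Before committing the plates, load spare parental cells with about 20 nM TMRM for 30 minutes, then compare DMSO, the borrowed tube and fresh drug. Working CCCP should wipe out the mitochondrial signal within about ten minutes. Without dye, treat for 2 to 3 h and blot for OPA1 and phospho-ubiquitin, with an old positive lysate alongside if you have one.

If the fresh drug works, go ahead tomorrow. Only if long OPA1 disappears and phospho-ubiquitin stays blank would I replace the antibody and phosphatase inhibitors.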